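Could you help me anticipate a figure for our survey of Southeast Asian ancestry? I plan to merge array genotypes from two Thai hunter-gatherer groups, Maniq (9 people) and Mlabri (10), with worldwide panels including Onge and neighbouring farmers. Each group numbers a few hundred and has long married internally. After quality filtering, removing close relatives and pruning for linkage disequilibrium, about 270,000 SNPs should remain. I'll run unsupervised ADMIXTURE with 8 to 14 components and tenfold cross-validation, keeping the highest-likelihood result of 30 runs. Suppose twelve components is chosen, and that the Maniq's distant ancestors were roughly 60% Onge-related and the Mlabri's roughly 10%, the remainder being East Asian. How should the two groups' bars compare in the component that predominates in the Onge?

The bars will depend on whether ADMIXTURE needs an Onge-like component to describe these groups at all. It fits allele frequencies without any model of history, so 60% and 10% would be recovered only if each group still resembled a mixture of the source populations. Generations of marriage within a few hundred people shift frequencies across the genome, in a direction unique to each group. No blend of Onge and farmer components can reproduce that shift, and the program gains a great deal of likelihood by giving such a group its own component. That component absorbs the old ancestry along with the recent drift.

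Could nine or ten people be too few to claim a component among worldwide panels? With mild drift or only a handful of components, they could. Here, though, drift should be very strong, 270,000 SNPs give ample power, and twelve components leave room beyond the main continental divisions. Removing relatives and pruning will not undo frequency shifts shared by a whole population. Cross-validation and choosing the best of 30 runs will tend to favour these private components, because they really do fit better.

I would therefore expect the Maniq and Mlabri each to appear as a nearly solid block of their own colour, with both at or near zero in the Onge component. The sixfold ancestral difference will probably be invisible, and its absence would not count against Onge-related ancestry. The Maniq may show more of the Onge colour at lower component numbers, before they separate, so display the whole series and add some smaller values. To measure the contrast, use f4(Mbuti, Onge; Mlabri, Maniq), which should be positive, and estimate proportions with qpAdm or an admixture graph with suitable outgroups. These methods are largely insensitive to drift private to each group.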